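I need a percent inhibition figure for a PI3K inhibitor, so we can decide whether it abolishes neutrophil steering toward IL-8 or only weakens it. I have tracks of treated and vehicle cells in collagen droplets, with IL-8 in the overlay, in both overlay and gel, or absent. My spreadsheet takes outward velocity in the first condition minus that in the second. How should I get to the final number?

Change the subtraction first, because it could make partial inhibition look complete. Cells can drift outward despite equal added IL-8, possibly because collagen adsorbs it and leaves a gradient. The evidence is thin, so report your own drift separately.

For each treatment, confirm that outward velocity v without IL-8 is near zero, then calculate C = v(overlay only) − v(no IL-8). Percent inhibition is 100 × [1 − C(inhibitor)/C(vehicle)], calculated per donor. Use the both-compartment droplets for speed, and add gel-only IL-8 droplets to confirm that responding cells turn inward.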